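Take a magnetic resonance analysis of cocoa butter at face value, and you may report a kind of crystal that isn't there. The usual fit grants each crystal form one signal shape. Real crystals probably need more, so the leftover signal gets assigned to an absent form.

A model that is too rigid in one place can thus give a false number in another.

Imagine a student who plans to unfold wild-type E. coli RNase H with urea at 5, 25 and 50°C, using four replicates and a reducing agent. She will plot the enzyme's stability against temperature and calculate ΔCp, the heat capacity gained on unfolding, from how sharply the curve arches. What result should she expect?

She too permits only one shape, the arch of a protein that is either folded or unfolded. Anything else must be absorbed, and ΔCp is as available for that as the phantom crystal was. As it happens, this enzyme's apparent stability levels off below 15°C, where the arch should descend. She should expect a perfect fit, inevitable with three points and three parameters, and a ΔCp about a quarter too low.

The plateau depends on one cysteine, an amino acid, even with reducing agent present, so a cysteine-free version looks deceptively normal. Fat analysts can add signal shapes, but nobody knows what term belongs here. She should instead measure at 15, 25, 35, 42 and 50°C, fit those points, and use anything colder only to show where the data leave the curve.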